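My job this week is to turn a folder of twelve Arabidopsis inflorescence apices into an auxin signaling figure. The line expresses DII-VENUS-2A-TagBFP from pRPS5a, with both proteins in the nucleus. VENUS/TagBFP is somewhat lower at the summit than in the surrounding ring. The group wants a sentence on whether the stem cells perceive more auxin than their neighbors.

I can't write that sentence yet. This promoter and fluorophore pair produces a central dip even with no degron, so I could be crediting auxin with the reporter's own baseline.

I need a matched nondegradable line, imaged identically and mapped in the same cell layer. Then I'll calculate each plant's center/periphery ratio of VENUS/TagBFP, divide the sensor mean by the control mean, and bootstrap plants from both lines. Only a quotient convincingly below one supports stronger central signaling. Until then, I'll describe the dip and leave its meaning open.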